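Someone sequencing RNA ends would assume that the copying primer merely starts the reaction. Apparently it can also yield counterfeit ends, possibly when the enzyme copies it and hops to another template. Modifying the primer beforehand suppresses them. What I take from this is that a preparation can create some of what it seems to find.

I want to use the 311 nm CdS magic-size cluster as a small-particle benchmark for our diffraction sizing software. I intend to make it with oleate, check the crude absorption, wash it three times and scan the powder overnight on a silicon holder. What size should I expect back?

My benchmark gets processed after I certify it, so anything formed in between will count as genuine. Washing takes the place of copying, and quantum dots would be my counterfeits. The size could come back too large, and I'd blame the software.

Oleate-capped clusters can partly convert to dots during purification, though the reason is unknown and results vary between labs. I couldn't have deduced the remedy, which is to use phenylacetate from the precursor onward. I'll do that, and check that each wash leaves a narrow 311 nm peak with nothing new at longer wavelengths. Because powder can switch isomer at 50 °C, I'll control temperature during drying, storage and scanning, then retake the spectrum.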